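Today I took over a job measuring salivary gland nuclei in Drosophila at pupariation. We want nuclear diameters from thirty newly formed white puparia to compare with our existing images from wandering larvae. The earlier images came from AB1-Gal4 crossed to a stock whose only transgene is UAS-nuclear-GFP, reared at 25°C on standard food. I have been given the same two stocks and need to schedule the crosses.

Since these animals must reach pupariation, I should consider whether AB1 could stop them getting there. It causes trouble when it drives the cell-death gene hid. That combination leaves no surviving larvae, probably because the driver is also active in vital tissues. For gland removal, I would choose GawB-derived hsp70-Gal4 without heat shock, stay below 30°C and feed moist yeast paste.

My responder stock, however, carries only nuclear GFP. Any expression outside the glands will simply label some additional nuclei, and the glands themselves stay intact. I will identify the glands by their anatomy and dissect them out, so fluorescence elsewhere cannot enter my measurements. There is no reason to change the driver or the diet, and keeping both preserves the comparison with our larval images.

I will set up the AB1 cross as before, at 25°C on standard food. Once larvae begin wandering, I will check the vials regularly, pick thirty white puparia as they form, and dissect them promptly. Then I will image the glands with the existing settings and measure the nuclei.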